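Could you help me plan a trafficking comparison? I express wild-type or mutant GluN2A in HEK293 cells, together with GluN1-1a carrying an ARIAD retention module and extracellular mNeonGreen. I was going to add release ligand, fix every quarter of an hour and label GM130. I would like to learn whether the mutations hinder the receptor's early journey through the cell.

GluN1/GluN2A typically appears on the surface within an hour of release without visibly concentrating in the Golgi, so expect flat GM130 curves even from wild type.

Give 1 µM ligand for 60 minutes, fix, and apply anti-mNeonGreen without permeabilizing. Divide each cell's background-corrected antibody signal by its own green fluorescence, then compare mutants with released wild type, keeping untreated controls throughout.

Not every lab sees this pattern, so try both measurements on your wild type. Include GluN1/GluN3A, which should show Golgi enrichment at 30 minutes.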